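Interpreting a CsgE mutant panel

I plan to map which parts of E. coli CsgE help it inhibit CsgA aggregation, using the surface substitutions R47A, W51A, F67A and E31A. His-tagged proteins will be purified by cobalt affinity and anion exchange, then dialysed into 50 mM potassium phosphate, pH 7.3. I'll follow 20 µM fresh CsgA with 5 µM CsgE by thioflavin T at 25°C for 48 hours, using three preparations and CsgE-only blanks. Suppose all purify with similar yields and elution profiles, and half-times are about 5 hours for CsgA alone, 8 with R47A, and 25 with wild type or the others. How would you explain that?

I see wild type adding 20 hours to the half-time and R47A adding only three, so I want to know what else differs about that protein.

Could it be unfolded? Mimicking this loss would probably require much of the preparation to be inactive. A single surface alanine substitution is unlikely to do that, and gross misfolding would usually alter yield or elution, which both look normal. A local change or altered oligomerisation remains possible, and circular dichroism with size exclusion would refine that point.

Could I be adding less of it? Removing arginine leaves absorbance at 280 nm essentially unchanged, so concentration errors should cancel against wild type. Only W51A needs its own extinction coefficient. The tag and buffer are shared, the blanks cover CsgE fluorescence, and half-times are insensitive to simple changes in signal amplitude.

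My reading is that R47 is important for inhibiting CsgA aggregation, most likely through a positively charged surface that engages CsgA, and that R47A retains weak activity. W51, F67 and E31 are individually dispensable at this ratio. The kinetics alone do not prove direct contact, but comparing R47K with R47E would test the role of charge.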